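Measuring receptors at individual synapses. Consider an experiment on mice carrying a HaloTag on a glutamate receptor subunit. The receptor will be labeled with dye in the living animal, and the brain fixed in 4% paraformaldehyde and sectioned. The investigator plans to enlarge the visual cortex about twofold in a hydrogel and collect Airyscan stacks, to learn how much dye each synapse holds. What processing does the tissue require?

Standard protocols soften tissue with protease or hot SDS, adding a step that the following formulation doesn't need. Anchor for 1 hour in 0.033 mg/ml acryloyl-X, embed in 2.7 M acrylamide, 0.2 M sodium acrylate and 0.2 mg/ml bis-acrylamide, and wash in pure water. Sections expand about twofold without visible cracks.

Use these conditions together, because outcomes vary between laboratories, and unsoftened brain in a different gel typically cracks or deforms in water. Image an expendable section before and after expansion. If it stays whole, enlarges uniformly and gives measurable signal, process the remainder unsoftened.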